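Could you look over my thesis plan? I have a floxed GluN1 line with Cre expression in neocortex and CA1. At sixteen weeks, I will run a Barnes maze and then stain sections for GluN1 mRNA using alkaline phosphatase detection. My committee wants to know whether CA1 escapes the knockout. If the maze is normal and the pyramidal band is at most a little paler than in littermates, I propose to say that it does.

Treat a slightly paler band as possible extensive deletion. With one probe in one line, nearly normal adult CA1 staining and normal memory accompany missing spontaneous NMDA events in approximately half the pyramidal cells. Why they disagree is unresolved.

Reserve several sixteen-week-old mutants and floxed littermates for blind patching. It is the check I recommend, though its agreement with other single-cell deletion measures is untested.

Use magnesium-free solution containing 15 µM glycine, 12.5 µM gabazine, 1 µM CGP55845 and 100 µM ZD7288, and hold at −77 mV. After seeing clear spontaneous events, wash in 20 µM NBQX. Mark cells negative if nothing remains, or positive if slow events remain and 50 µM D-AP5 blocks them.

Before that last drug, evoke currents in negatives and controls, with and without NBQX. A clear NMDA response means receptors were missed, while AMPA alone, unlike controls, supports loss. Rely on evoked currents if many controls score negative.

Bring your committee the negative fraction and its confidence interval. If negatives are common only in mutants, tell them CA1 cannot be called spared.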